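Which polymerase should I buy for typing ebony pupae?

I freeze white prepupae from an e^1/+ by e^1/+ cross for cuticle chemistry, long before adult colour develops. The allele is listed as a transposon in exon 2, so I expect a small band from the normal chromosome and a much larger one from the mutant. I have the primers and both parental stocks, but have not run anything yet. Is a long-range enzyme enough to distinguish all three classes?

Best answer: Spend one ordinary PCR on your dark homozygous parents before buying anything. That listed insertion is an unreliable target, and e^1 DNA may give the same small band as wild type. Reports are mixed, so see what yours does. If the small band appears, neither a better enzyme nor a transposon primer will separate your three classes.

The easy alternative is e^11. It is missing about 500 bp, and Ebony protein is undetectable, even though the mRNA can be higher than normal. Amplify overlapping pieces of the gene, sequence the short one, and design primers outside the gap. A 1,200 bp wild-type product drops to around 700 bp. Verify that single known heterozygous prepupae show both bands, as the smaller can take over, and that your cross gives close to 1:2:1. Outcross for about six generations before comparing cuticles.

If you need e^1 specifically, use a larval-visible balancer, checking whether it carries an ebony mutation itself. Otherwise, sequence both parental stocks for a tightly linked polymorphism and validate it on known genotypes.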